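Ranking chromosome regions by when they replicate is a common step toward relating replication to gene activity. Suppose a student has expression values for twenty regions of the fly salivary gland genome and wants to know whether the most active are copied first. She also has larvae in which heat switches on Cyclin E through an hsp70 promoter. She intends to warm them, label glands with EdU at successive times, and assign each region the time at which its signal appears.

A ranking made after the usual 37 °C shock would confuse late-starting nuclei with later-replicating regions. That temperature postpones and scatters entry into S phase, probably because cells escape a transcription block at different rates. Heat the larvae at 35 °C for 30 minutes instead, which narrows entry to roughly 20 minutes. Choose animals about to pupate, so that little natural replication remains, and dissect after 70–90 minutes at room temperature. The evidence is qualitative, so confirm that your nuclei share early labeling patterns before ranking anything. Order late regions using unheated larvae.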